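Anyone purifying bacterial envelope complexes would assume that once lysozyme-treated cells burst, their walls have been digested. Yet wall-binding proteins can swamp the preparation, probably tethered to scraps that the enzyme reached poorly. Digesting after detergent has exposed the wall helps.

Likewise, a reagent aimed at a transporter's inner face can seem to block it only partly, because too little crosses the cell membrane. Adding enough detergent reveals full inhibition. In both cases, supplying a reagent does not ensure its arrival.

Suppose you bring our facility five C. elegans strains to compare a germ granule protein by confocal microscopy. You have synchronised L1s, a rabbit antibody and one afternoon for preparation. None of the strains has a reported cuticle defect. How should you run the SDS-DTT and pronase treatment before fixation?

Here too a probe must pass a covering that may vary between samples, and poor entry reads as a weak response. The antibody corresponds to the blocking reagent and pronase to the detergent, so an underdigested strain could falsely appear short of protein. Excess digestion, however, destroys the anatomy you came to image.

We advise against any shared time. For unknown reasons, some strains are ready in 7 minutes, others take 15–30, and a few fail even then. After SDS-DTT and washing, give similar pellets of about 5 µL each 100 µL of 15 mg/mL pronase at room temperature. Pass them through a 25-gauge needle a few times each minute, and examine a drop every few minutes. Quench each tube separately with serum-containing L-15 when fragments and single cells start to increase.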